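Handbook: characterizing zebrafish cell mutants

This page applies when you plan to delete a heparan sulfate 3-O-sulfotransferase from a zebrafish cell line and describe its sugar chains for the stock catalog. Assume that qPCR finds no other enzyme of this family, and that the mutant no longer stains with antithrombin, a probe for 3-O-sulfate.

1. Withhold the description "lacks 3-O-sulfate." Human HCT-116 cells lacking HS3ST1 pass both checks yet retain most of their measured 3-O-sulfated heparan sulfate. Should fish cells do likewise, that description would mislead users.
2. Quantify heparinase digests of parent, mutant and medium alone by liquid chromatography-tandem mass spectrometry, with a recovery standard and several carbon-13-labeled 3-O-sulfated standards. This detects structures that staining misses.
3. Require a clean medium blank and good recovery, because contamination and losses distort the comparison.
4. Catalog only the structures that fell. Without these measurements, enter "lacks the deleted enzyme's products."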